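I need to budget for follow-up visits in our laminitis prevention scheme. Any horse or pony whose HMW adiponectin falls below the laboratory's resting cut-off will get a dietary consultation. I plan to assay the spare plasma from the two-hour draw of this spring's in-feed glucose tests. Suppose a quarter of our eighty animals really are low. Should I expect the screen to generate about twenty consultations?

Median HMW adiponectin across horses and ponies runs roughly 20–50% higher two hours into this test, although total adiponectin doesn't detectably move. So I should expect fewer than twenty referrals, because some low animals will be lifted over the cut-off and miss their consultation. I can't rescue the list with a fixed correction, since the rise varies and about a third have none. I'll budget for twenty, bleed before the meal after three hours without hay or concentrates, and judge only those values against the resting cut-off.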